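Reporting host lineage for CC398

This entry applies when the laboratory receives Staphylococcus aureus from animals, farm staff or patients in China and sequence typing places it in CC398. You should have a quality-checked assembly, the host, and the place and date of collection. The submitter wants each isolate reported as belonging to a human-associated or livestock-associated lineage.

1. Gather regional animal genomes first, including methicillin-susceptible isolates. China has its own animal-adapted clade, mostly susceptible but including pig MRSA, which is easily mistaken for a human lineage without them. Add regional worker and patient genomes and international references.

2. Build a core-genome tree with recombination masked, so that imported DNA does not distort ancestry.

3. Use the three canonical SNPs solely to find the classic livestock clade. The regional animal clade types as human, so neither this assay nor a two-way division of the tree can finish the job.

4. Plot host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak across all clades. These show which branches are animal-adapted.

5. Assign by supported clade. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animals and lack a complete immune evasion cluster. Their supporting markers are tet(L), erm(B), aac(6')-aph(2''), sometimes fexA, and SCCmec partly resembling type IX. Human-associated isolates have human SNPs, group with people and generally keep immune evasion genes, with truncated type V SCCmec typical of hospital MRSA. Report other placements as unresolved.

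6. Derive local markers from farm and hospital collections of the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Counting types limits domination by one clone, although farm markers may still largely reflect CC9.

7. Verify that hosts and genes agree within each clade, because single genes mislead. Hospital ST239 and ST5 often carry aac(6')-aph(2''), and pig MRSA can lack fexA.

8. State the limits. Livestock ancestry does not establish a patient's exposure. Farm CC398 MRSA are thinly sampled, and the classic lineage could dominate some herds, so check current local isolates before quoting frequencies.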